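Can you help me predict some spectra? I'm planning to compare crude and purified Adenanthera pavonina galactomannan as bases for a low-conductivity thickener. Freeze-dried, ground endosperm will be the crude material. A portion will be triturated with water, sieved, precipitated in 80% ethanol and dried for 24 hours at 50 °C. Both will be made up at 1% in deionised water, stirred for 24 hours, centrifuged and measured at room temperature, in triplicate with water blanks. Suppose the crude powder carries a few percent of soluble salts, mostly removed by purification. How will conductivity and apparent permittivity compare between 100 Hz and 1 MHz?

I'll start with what ethanol precipitation relies on, which is a stable polymer that drops out while small solutes mostly stay dissolved. Galactomannan fits well. Could the treatment alter it chemically? Neither ethanol nor 50 °C should appreciably break its glycosidic bonds or introduce charges. Drying might slow rehydration, but stirring for 24 hours largely covers that, and a neutral polymer at 1% contributes little conductivity anyway.

The salts matter far more. Taking 3% of 10 g/L gives 0.3 g/L, or roughly 4 mM as potassium chloride. The gum raises bulk viscosity greatly, but small ions still move almost freely through the water between chains.

Reading capacitance as bulk permittivity assumes that little charge accumulates at the electrodes, which fails for salty water at low frequencies. That electrode polarisation will dominate the apparent values, and water blanks won't subtract it because they contain too few ions.

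I therefore expect the crude solution to conduct more throughout, at roughly 300 to 700 µS/cm against perhaps 30 to 150 µS/cm after purification. Both conductivity curves should be fairly flat at higher frequencies and dip towards 100 Hz, especially the crude one. Apparent permittivity should rise steeply at low frequency, reaching thousands or far more depending on the cell, with the crude sample higher and its rise extending to higher frequencies. Towards 1 MHz, both should approach water's value of about 78 to 80. The purified gum will be the better low-conductivity base, best judged from the conductivity plateau.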